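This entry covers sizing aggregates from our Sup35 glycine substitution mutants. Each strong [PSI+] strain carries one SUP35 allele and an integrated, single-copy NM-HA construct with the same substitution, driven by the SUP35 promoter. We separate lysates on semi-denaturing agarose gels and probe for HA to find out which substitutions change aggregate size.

NM-HA is a fragment, and it can erase a size difference despite its single copy, native promoter and matching substitution.

1. First compare wild type and mutant without NM-HA, using anti-Sup35 at matched protein levels, because this pair shows the substitution's own effect.
2. If you need HA, insert it between the M and C domains of matching full-length Sup35, which avoids adding a fragment.
3. Run tagged and untagged pairs together. Accept the tag only if the difference keeps its direction and approximate size, because full length alone guarantees nothing.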